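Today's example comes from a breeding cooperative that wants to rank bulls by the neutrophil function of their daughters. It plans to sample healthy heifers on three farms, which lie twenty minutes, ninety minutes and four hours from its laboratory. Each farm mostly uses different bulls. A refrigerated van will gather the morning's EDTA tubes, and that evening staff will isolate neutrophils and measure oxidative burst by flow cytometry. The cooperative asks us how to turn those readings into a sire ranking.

Before we fit any model, ask how old the blood is. Neutrophils keep dying in the refrigerator, in EDTA and citrate alike. By six hours the burst is weaker, and by twelve you should expect a third or more to be apoptotic. Because bulls are tied to farms, a bull could rank poorly just because his daughters were bled first. Statistics cannot reliably untangle that afterwards.

So we start isolation within three hours of each batch's first bleed. Take 180 minutes and subtract the journey and, say, 40 for packing, handover and a margin. The near farm gets 120 minutes of bleeding and the middle farm gets 50, each with its own driver. The far farm needs isolation on site.

Then we match delays across sires, record them and plot burst against delay before ranking anyone. Three hours is a working limit from few animals, so we first compare paired tubes, fresh and maximally delayed, counting the preparations with at least 80% of neutrophils negative for both annexin V and propidium iodide.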